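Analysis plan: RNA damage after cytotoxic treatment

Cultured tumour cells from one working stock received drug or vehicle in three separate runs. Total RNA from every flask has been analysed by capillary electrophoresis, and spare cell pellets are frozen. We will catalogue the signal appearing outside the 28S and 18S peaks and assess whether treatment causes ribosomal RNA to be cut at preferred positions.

If treated samples show a few sharp extra bands, we will test the saved pellets for Mycoplasma by PCR before proposing any mechanism. Chemotherapy typically produces diffuse fragments in clean cells, and infection can replace these with discrete bands. Neither agreement between runs nor intact vehicle controls excludes a contaminated stock.

A positive test will trigger a repeat in verified clean cells, where a change to diffuse signal would implicate infection. Only bands present in clean cultures will be investigated as specific cleavage. Treatment-dependent smears will stay in the analysis as plausible drug responses.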